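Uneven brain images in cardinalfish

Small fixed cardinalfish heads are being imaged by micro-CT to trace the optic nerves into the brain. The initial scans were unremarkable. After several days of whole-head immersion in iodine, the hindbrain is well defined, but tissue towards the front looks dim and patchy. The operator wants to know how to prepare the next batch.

The dim tissue lies near two large lenses. These accumulate iodine and harden the beam, so longer soaking or recalibration is unlikely to help. For the remaining heads, make a small opening at each corneal rim before staining, cut the lens attachments, and remove both lenses gently. Retain the eye cups so that the nerves stay undisturbed. Do not open the braincase, as regularly refreshed solution penetrates small heads within days. This explanation has had little testing, so confirm it by rescanning an affected head with its lenses taken out.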